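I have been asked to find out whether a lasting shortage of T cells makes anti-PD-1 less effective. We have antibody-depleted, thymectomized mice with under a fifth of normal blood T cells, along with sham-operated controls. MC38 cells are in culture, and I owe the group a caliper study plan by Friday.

Ordinarily I would give anti-PD-1 alone once tumors are palpable, but the surviving T cells can handle such small tumors, hiding the deficit. Laboratories disagree about whether larger MC38 tumors respond, so I'll pilot several sizes, including 100–200 mm³, in both hosts. If advanced tumors resist even in shams, I'll give every arm local radiation and cisplatin before anti-PD-1 or isotype. Shams may then benefit while depleted mice don't, which I'll test as a host × treatment × time interaction on log volume. Evidence is thin, so that regimen needs piloting too.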